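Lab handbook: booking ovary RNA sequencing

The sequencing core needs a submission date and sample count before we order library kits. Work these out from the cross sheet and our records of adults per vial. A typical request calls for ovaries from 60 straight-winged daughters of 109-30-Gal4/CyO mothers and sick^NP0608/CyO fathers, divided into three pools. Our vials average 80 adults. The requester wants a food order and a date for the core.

An enhancer-trap driver can be a mutant allele of its host gene, so progeny counts depend on what it is paired with. The 109-30-Gal4 driver lies in *sickie* (*sick*) and does not complement lethal sick^NP0608. This request should not be booked as written.

1. Write the host gene beside each driver on the sheet. Here this reveals that the requested daughters have two mutant *sick* copies and will make up almost none of the brood.
2. Count a pilot before spending money. The reported lethality came without numbers and covers only this allele.
3. Calculate vials as 2N/(Af), for N females, A adults per vial and straight-winged fraction f. Assuming one third suggests five vials, but with f near zero, no practical food order will suffice.
4. Offer driver-controlled *sick* RNAi as a replacement. Temperature-sensitive Gal80 can hold off knockdown until adulthood, protecting development.
5. Put the driver in the control pools too, because its impaired *sick* copy could affect transcript levels.
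6. Book the core once the replacement cross yields females, since that yield determines the date.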